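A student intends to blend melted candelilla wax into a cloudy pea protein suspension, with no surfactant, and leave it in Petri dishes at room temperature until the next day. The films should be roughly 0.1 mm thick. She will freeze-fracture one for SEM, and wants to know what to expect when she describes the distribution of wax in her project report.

**What should she expect the fractured edge to show?**

She should see a compact matrix containing globules, without layers. That supports a description of the interior but leaves dispersion open.

**Would an optical section look the same?**

No. With stained wax, this kind of film shows three layers by differential interference contrast (DIC). Part of the wax probably migrates to the air side as the film dries. The lowest layer could be either a wax-rich zone or protein sediment holding some wax.

**What should she do before stating where the wax is?**

She should color the wax with Sudan Red III before blending and also make a film without lipid. With the air sides marked, she should cut both to the same even thickness, use DIC at 200× and judge redness in bright field. By SEM, she should compare several areas with the control, seeking porous patches on top at 1000× and irregular particles underneath at 2500× as supporting evidence. She should report probable enrichment wherever an edge is redder than the core, and dispersion only with uniform stain and uncoated faces.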